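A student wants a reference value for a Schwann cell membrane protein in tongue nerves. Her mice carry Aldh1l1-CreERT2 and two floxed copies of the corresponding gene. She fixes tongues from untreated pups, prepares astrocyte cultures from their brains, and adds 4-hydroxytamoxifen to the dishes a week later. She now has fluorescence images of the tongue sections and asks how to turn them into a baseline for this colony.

Measured brightness is background B plus nerve signal S. If Schwann cells supply a share f, and a fraction r lose both alleles, that portion decays with half-life h. After time t, brightness is B + S × [1 − f × r × (1 − 2^(−t/h))].

In tamoxifen-treated mice, this driver can reach tongue Schwann cells, making r positive and nerves dimmer. Here only the dishes received inducer, so r in tongue is essentially zero, leaving B + S. She should subtract background, average within each pup, and use those values as her baseline.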